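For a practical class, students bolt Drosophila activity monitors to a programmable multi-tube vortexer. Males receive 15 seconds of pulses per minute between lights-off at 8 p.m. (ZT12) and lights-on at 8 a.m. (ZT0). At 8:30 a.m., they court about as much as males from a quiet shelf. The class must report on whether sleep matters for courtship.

**1. Does this result show that courtship is unaffected by sleep loss?**

No. A single 12-hour night of shaking normally leaves morning courtship close to normal. Moving those hours to midnight through noon (ZT16-ZT4) reduces it, although that also moves the test time. Running from 8 p.m. until noon (ZT12-ZT4) impairs it severely. These expectations rest on limited conditions, so the class should try them on its own stock.

**2. If 16 hours suppresses courtship, how can the class tell whether the flies were simply battered?**

Give another group equal shaking in less time, with the same finish. Sixteen hours at 15 seconds per minute totals 240 minutes, as does 4 a.m. to noon at 30 seconds per minute. Test both alongside quiet males at 12:30 p.m. Much stronger courtship in the eight-hour group implicates extended sleep loss.

**3. What should the monitors contribute?**

They should record lost sleep and subsequent rebound in parallel males, relative to the same hours before deprivation. Rebound indicates heightened sleep need, which lost minutes alone cannot establish.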